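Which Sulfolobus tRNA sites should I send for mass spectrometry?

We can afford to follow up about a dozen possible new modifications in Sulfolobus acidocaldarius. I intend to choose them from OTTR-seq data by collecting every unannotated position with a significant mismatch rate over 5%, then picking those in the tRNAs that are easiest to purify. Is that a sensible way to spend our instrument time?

Sort by reference base before you think about purification. In archaeal OTTR-seq, Gs and Cs that have no known modification give higher mismatch rates than As and Us. Many exceed 5% and come out significant even against their own base's background, so your shortlist could send you purifying tRNAs with nothing new to find.

Restrict the analysis to mature tRNA reads, and run a beta-model test of each position against its base's 75th-percentile rate. A reasonable first filter is adjusted p < 0.05 together with more than 10% mismatch at G/C or more than 5% at A/U.

See whether your libraries need that split by applying your original rule to deeply covered, confirmed unmodified positions that aren't near known modifications. Clearly higher pass fractions at G or C justify the stricter bar for that base, whereas four backgrounds far below 5% let you keep your rule.

Significant sites that miss the bar include real modifications as well as false hits, so save them as reserves. Draw your twelve from the sites that clear it.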